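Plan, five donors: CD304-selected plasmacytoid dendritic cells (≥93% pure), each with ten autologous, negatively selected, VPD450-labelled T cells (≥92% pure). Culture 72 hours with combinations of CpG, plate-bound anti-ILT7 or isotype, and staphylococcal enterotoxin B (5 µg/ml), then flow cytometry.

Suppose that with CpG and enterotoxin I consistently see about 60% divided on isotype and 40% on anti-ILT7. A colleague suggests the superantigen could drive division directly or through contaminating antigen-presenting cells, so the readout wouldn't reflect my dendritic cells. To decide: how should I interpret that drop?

Enterotoxin B works by bridging MHC class II on a presenting cell to particular T cell receptor Vβ chains. Resting T cells alone respond poorly. However, these purities leave room for some monocytes, B cells or conventional dendritic cells, and activated human T cells acquire class II themselves. Some division could therefore occur without the added plasmacytoid cells.

Could that produce the fall from 60% to 40%? Both arms receive the same cell preparations, enterotoxin and CpG, so that background is shared. To create the difference, the T cells or contaminants would have to respond directly to anti-ILT7. Among blood cells, ILT7 is essentially restricted to plasmacytoid dendritic cells, and the isotype accounts for Fc receptor engagement by coated antibody. Independent presentation would tend to raise division in both arms and, if anything, mask part of the effect.

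The colleague's point thus limits what can be said about the absolute 60%, which need not all depend on plasmacytoid cells. It does not explain a consistent difference between matched wells, and the comparison can be reported as paired values for the five donors.

The drop means that ILT7 engagement on the plasmacytoid dendritic cells reduces their support for superantigen-driven T cell proliferation under CpG stimulation, lowering the divided fraction by 20 percentage points, or about a third.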